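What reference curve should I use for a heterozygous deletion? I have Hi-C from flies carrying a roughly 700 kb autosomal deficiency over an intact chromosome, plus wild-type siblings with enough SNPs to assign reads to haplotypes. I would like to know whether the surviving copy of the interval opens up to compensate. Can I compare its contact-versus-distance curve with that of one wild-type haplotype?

Hi-C reads arise when nearby pieces of DNA are ligated. Fly homologs lie together in somatic cells, so wild-type reads join loci both within and between copies. Phasing removes the second kind, but the remainder still describes a fibre that folded beside its partner. Physically removing the partner seems to make the fibre more flexible, with relatively more mid- and long-range contacts. Thus filtering steepens the curve, while real unpairing is predicted to flatten it. You could mistake that gap for compensation.

Begin by downsampling raw cis counts to equal coverage in the regions compared. Balance each chromosome on its own, leaving out two diagonals nearest the centre, including the main one. At 25 kb resolution, take the median P for each separation s and fit log P = a + b log s where it is linear, starting with 50–375 kb. Compare the interval's slope with the same interval in unphased siblings, and judge the difference against similarly sized paired regions. Check other replicates and normalizations.

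Now estimate what unpairing does by itself. Model self-avoiding, semiflexible copolymers with 10 kb beads carrying wild-type states. Start with 105 nm beads, a bending rigidity of 1.5 kT, a same-state energy of −0.1 kT and a density of 0.009 bp/nm³. For wild type, start the homologs together and tether roughly 100% of active, 75% of Polycomb and 50% of remaining beads. Also run separated, untethered copies, and your actual geometry of a lone interval between paired flanks. That last run matters because flattening comes from one whole-chromosome model and is untested for short intervals.

Let every condition refold, sample a few hundred trajectories, count contacts within 160 nm and fit identically. Finally, separate real and simulated curves by state. Flattening shared by inactive chromatin fits lost pairing. Additional flattening in active chromatin would justify checking expression for compensation.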